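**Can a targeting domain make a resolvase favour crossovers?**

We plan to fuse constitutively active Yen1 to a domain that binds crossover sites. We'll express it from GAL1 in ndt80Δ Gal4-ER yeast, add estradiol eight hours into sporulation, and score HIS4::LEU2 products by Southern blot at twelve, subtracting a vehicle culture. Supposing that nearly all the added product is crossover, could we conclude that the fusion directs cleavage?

**Best answer**

Your subtraction assumes that the background runs identically in both flasks. When a process keeps supplying raw material, a treatment can take some that would have become product anyway. Its own output then replaces part of the background, and subtraction erases that contribution.

Arrested ndt80Δ cells keep making double-strand breaks, whose repair keeps yielding noncrossovers. An induced nuclease probably cuts those young intermediates along with the stored junctions, so its noncrossovers are undercounted. Even unfused active Yen1 looks almost crossover-specific this way, although it gives roughly 1:1 once breaks stop. You could be crediting a domain that does nothing.

Let the junctions form, then end breakage before inducing. Put REC104-FRB in an anchor-away background, and add 1 µg/mL rapamycin when 80–85% of cells are fully synapsed, at around seven hours. Wait about an hour before adding 4 µM β-estradiol, having confirmed in a pilot that junctions and both products plateau with rapamycin alone. Within the culture given both drugs, divide the crossover gain since induction by the noncrossover gain. Claim directed cleavage only if the fusion's ratio stands well above that of unfused Yen1 treated identically.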